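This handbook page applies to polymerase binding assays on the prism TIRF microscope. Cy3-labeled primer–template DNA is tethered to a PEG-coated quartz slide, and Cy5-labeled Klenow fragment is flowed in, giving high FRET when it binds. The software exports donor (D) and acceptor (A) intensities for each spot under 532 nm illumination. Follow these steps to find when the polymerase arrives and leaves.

1. Correct background and bleed-through, then look for A drifting while D stays level. Protein adsorbed near a spot can add acceptor light because the green laser weakly excites Cy5. This inflates A/(A + D) and produces false arrivals. If acceptor baselines are flat, a midpoint efficiency cutoff suffices.
2. Drop frames where D reaches background, because a dark donor plus stray acceptor light looks like a complex.
3. Measure D0 as the median of that spot's upper donor plateau, since the field is unevenly lit.
4. Convert the trace to **M = A × (D − D0)²**. Adsorbed protein does not dim the donor and scores near zero, whereas DNA-bound polymerase makes both factors large.
5. Assign binding above one threshold chosen for that spot, because M varies with the cube of brightness. Begin at one eighth to one quarter of the bound level, clear of noise.
6. Verify opposing steps at arrivals and departures, and run a nonbinding substrate with the usual labeled protein concentration. Evidence for this score is limited to waveguide examples, and it can miss low-FRET binding.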